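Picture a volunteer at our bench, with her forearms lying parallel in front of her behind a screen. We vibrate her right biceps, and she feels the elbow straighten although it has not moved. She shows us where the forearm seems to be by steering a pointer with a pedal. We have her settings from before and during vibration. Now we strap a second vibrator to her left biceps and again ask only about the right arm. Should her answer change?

Most of you will say no, since the left arm has no job to do. Yet you should expect the illusion to shrink by two or three degrees, leaving about four fifths of it. The likely reason is that the brain partly relies on the difference between the spindle signals of aligned arms. Swing her left forearm outward ninety degrees, keeping its elevation, and the shrinkage nearly vanishes.

So you need four conditions: two postures, each with the left vibrator on and off. Run each at least three times in random order. Have her tense both arms' flexors at the test angle for three seconds, at thirty to fifty percent effort, then relax and point. Vibrate at seventy to eighty hertz and about one millimetre for thirty seconds, and have her point again while it continues. The illusion lingers, so wait for her baseline to return between trials.

For each volunteer, subtract the two-arm illusion from the one-arm illusion, and test whether that difference is greater with parallel forearms. The evidence behind these sizes is narrow, so pilot your own setup.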